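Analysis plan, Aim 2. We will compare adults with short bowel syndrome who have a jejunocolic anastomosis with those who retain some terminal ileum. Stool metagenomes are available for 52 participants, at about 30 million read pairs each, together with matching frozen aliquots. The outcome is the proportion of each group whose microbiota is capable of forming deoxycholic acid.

Detection of baiE will define the outcome. Finding baiG or baiI will strengthen a call, but their absence will not overturn it. We will not accept baiA, baiB, baiCD, baiF and baiH as sufficient, because all five can occur in such patients with negligible secondary bile acids.

To limit false negatives, references will span Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. We will not simply relax thresholds, which could capture baiE-like genes outside complete operons. Because the rule is provisional, we will check it against bile acids in selected aliquots.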